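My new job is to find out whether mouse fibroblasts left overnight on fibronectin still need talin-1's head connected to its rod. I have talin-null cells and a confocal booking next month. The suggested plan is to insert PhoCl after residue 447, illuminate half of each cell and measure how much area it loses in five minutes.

That plan could make an essential connection look optional. PhoCl here fails to collapse fibroblasts even with intense violet light, while AsLOV2-Zdk2 often does so within tens of seconds of weak blue pulsing.

I'll coexpress head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod, confirm dark rescue, and pulse at 458 nm from about 3.2 mW/cm². A light-insensitive version gets identical treatment and must not respond. Imaging stays at 514 and 561 nm.

I'm ordering the V416L constructs, and any claim of dispensability will need confirmed release plus a mechanical challenge.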